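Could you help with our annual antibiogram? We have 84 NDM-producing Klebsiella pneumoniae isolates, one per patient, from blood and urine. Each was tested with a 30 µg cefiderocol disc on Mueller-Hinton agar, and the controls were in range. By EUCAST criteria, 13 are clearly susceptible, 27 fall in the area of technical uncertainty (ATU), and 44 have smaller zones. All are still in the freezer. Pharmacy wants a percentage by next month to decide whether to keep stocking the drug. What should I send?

Sending 13 out of 84, or 15%, could make a useful drug look nearly worthless. Resolving only the 27 uncertain results would leave the largest source of error untouched. In NDM producers, even zones below the ATU can be falsely resistant, and most of your 44 could be susceptible. Likely reasons include minimum inhibitory concentrations (MICs) near the breakpoint, the disc brand, and the agar, since cefiderocol uptake depends on iron availability.

1. Mark all 71 uncertain or resistant results as pending. Since that is most of the collection, I would test all 84 by broth microdilution.
2. Use iron-depleted, cation-adjusted Mueller-Hinton broth, or a validated commercial equivalent after checking EUCAST's product warnings.
3. Inoculate at 5 × 10⁵ CFU/mL and incubate in air at 35 ± 1°C for 18 ± 2 hours.
4. Read the MIC at the first well showing a button under 1 mm or only faint haze, or as the kit directs. Call ≤2 mg/L susceptible and anything higher resistant, subject to your current table.
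5. Divide the susceptible count by 84 and state the method. If you retest only 71, the numerator is 13 plus those susceptible by MIC.
6. Tabulate MIC categories above, within and below the ATU. Matching categories divided by all isolates should reach 90%, and you should state how you counted ATU results. Falsely resistant discs divided by MIC-susceptible isolates should not exceed 3%. Also calculate falsely susceptible discs divided by MIC-resistant isolates.
7. Send some discordant isolates to a reference laboratory, because commercial microdilution makes errors too.

The evidence covers few materials and probably few clones, without patient outcomes, so you cannot simply apply a correction factor. Expect some real resistance. Meanwhile, tell pharmacy that 15% is a provisional lower estimate and that the stocking decision should wait.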